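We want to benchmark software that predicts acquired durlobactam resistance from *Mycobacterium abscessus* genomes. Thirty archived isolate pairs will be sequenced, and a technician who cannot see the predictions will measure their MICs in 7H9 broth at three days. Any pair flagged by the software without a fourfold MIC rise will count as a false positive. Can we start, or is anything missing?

Reader bias would be most people's concern, and your blinded technician deals with it.

I am less comfortable that one culture format gets to define the truth. When a trait appears only under certain growth conditions, a reference test run under others will miss it, and any method that correctly detects it will be marked wrong.

Your reference is broth, which can hide acquired durlobactam resistance in this organism. The reason is unknown and the evidence comes from one strain background, but the gap is large: cells lacking PonA1 have an agar MIC more than sixteen times their parent's, with a broth MIC that at most doubles. Software that rightly flags a *ponA1* frameshift could thus be penalised, while software that overlooks it scores well.

Assign your reference labels by agar dilution before you start scoring. Use 7H10 with doubling concentrations from 1 to at least 128 mg/L, plus drug-free wells. Test both members of each pair with a susceptible reference, spotting 15 µL at an OD600 of 0.05, and incubate for five days at 37 °C. Label a pair as shifted when its agar MIC rises at least fourfold in independent runs, whatever the broth shows.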